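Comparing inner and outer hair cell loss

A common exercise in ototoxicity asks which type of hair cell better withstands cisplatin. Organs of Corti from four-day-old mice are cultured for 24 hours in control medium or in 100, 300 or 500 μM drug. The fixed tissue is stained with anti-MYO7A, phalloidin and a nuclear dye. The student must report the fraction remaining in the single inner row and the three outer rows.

A quick tally of MYO7A-positive cells would exaggerate death, and could exaggerate the difference between the cell types too. Cisplatin dims this marker in outer hair cells first and in inner hair cells at higher doses, probably by blocking protein production. At 500 μM, expect both to be nearly invisible in that channel although almost all remain.

Work along each row in the phalloidin channel instead. Wherever there is a bundle or cuticular plate, follow the cell downward in a side view. An intact nucleus in the hair cell layer makes it present, and a fragmented one makes it dying. An empty position is missing. Express inner and outer counts per 100 μm of basal turn, divide each by its matched control, and record MYO7A brightness as a separate measurement.

The 100 μM cultures should show true gaps. Extra 500 μM cultures, rested for a day without drug, should regain nearly normal staining with no change in cell number. Such recovery does not show that the cells function or will survive for long.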